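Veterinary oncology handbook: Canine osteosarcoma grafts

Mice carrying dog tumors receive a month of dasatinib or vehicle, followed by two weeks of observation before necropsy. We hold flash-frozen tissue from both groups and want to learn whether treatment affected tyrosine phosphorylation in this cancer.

Most people would first dose fresh mice, assuming that signaling rebounds once dasatinib clears. After prolonged treatment, however, suppression can last one to three weeks.

1. Profile stored tumors first, even regrowing ones or those lacking a shared RNA response, since both can remain suppressed.
2. Normalize to immunoprecipitation supernatant medians to retain broad losses, then compute log2(treated / average vehicle) per model.
3. Seek joint reductions in Src family kinases, their substrates and DDR1, because agreement supports a drug effect.
4. Verify duration with timed harvests, because the limited evidence comes from human breast xenografts.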